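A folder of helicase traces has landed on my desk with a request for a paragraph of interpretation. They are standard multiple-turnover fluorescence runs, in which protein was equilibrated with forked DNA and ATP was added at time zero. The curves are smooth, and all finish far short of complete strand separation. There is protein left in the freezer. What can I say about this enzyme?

I am tempted to write about poor processivity or reannealing, but all these curves have the same history: the enzyme met DNA first. Letting it meet ATP first can give around twice the amplitude, with faster apparent rates. Pure monomer can respond too, so a clean sizing profile would not excuse me from checking.

I will thaw one tube and set up two reactions. One repeats the original protocol. In the other, I will hold enzyme with ATP and magnesium and add the fork last. Each gets five minutes of preincubation at the same temperature and ends up with 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. I will fit one or two exponentials and compare summed amplitudes and rates, using an ATPase-dead mutant to check any increase.

I cannot assume an improvement, since the precedent is one enzyme and the mechanism is unresolved. If nothing changes, I will turn to reannealing, inactivation and ATP supply. Either way, my paragraph will tie each yield to its mixing order, substrate and turnover regime.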